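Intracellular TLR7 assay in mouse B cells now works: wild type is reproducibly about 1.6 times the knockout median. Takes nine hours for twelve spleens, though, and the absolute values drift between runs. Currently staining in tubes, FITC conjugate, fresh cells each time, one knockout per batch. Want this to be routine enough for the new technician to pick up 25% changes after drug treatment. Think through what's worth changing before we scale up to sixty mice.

I'd widen the signal window first, then move to plates with an internal reference. With knockout at 1.0 and wild type at 1.6, a 25% fall in TLR7 gives 1.45, only a 9% change in measured fluorescence, which drift could easily hide.

Try the same clone in PE or Alexa Fluor 647, since FITC is dim and sits where autofluorescence is high. PE is brighter, while the smaller Alexa dye may give cleaner intracellular staining. Titrate both on wild type and knockout, with Fc block and a fixable viability dye, and choose on separation. Keep your working permeabilisation method, and buy one antibody lot for the study.

For speed, stain one to two million cells per well in a 96-well V-bottom plate, using master mixes, a multichannel pipette and a plate sampler if available. Test whether cells can be fixed on harvest day and stained the next, or frozen and batched, by comparing split spleens with fresh ones. Overnight storage is the safer option, while freezing is better if harvests span weeks.

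To control drift, freeze single-use aliquots of pooled wild type and knockout cells and run both in triplicate on every plate. Subtract the knockout median and express results relative to the similarly corrected wild type reference. Set the cytometer to fixed bead targets, and balance treatment groups and sexes across batches. If well-to-well noise dominates, spike dye-labelled knockout cells into each well. Include a few drug-treated knockouts, and gate follicular and marginal zone cells separately, since changes in background or subset proportions could mimic an effect.

Before committing sixty mice, have the technician run the same samples on three days, aiming for a CV below 10% after subtraction. Then size the groups from the variation between mice. For 80% power to detect a 25% change, you need about seven per group at a 15% CV, or seventeen at 25%.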